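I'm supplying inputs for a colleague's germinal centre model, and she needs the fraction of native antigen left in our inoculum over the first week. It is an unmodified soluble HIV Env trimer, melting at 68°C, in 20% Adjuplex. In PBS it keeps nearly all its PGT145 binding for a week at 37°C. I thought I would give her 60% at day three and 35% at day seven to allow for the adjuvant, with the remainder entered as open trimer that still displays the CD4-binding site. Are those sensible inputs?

I would use zero detectable native trimer by day three as the provisional input, with no surviving pool of open trimer. Adjuplex is a carbomer-lecithin adjuvant, and at 37°C it can abolish antibody binding even to thermostable Env. Apex and CD4-binding-site signals fall together, which suggests general degradation, although the mechanism is unknown. Discounting the PBS curve would give her model days of antigen that may not exist.

Replace that provisional input with measurements:

1. Incubate your actual mixture at 37°C beside a PBS control. Sample at 0, 2, 6, 12, 24, 48 and 72 hours. Dilute late samples as little as practical, and include an adjuvant-only blank because they may read at background.
2. Measure PGT145, a CD4-binding-site antibody that recognizes both monomer and trimer, and an antibody specific for open forms. For the first two, calculate retention as 100 × response at time t / untreated starting response, within the linear range. Report the third directly. Dividing one antibody by another would hide their shared loss.
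3. Run native gels on the same samples, since open-form binding can stay absent while the trimer disappears.
4. If the project needs longer persistence, try saponin complexes, where roughly half the binding should last a week. Alternatively, treat 0.5 mg/mL protein with 5 mM glutaraldehyde for five minutes at room temperature and quench with 50 mM glycine, pH 7.5. Remove open forms by antibody affinity and repurify by size exclusion. Titrate the fixative against your antibody panel, because it can reduce apex binding.
5. If you cross-link, repeat the course with fixed and unfixed protein together, extending it to a week.

Give her the measured curve with its detection limit. The expectations above rest on only a few trimers, and decay in a tube does not establish persistence in tissue or prove that a vaccine will fail.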